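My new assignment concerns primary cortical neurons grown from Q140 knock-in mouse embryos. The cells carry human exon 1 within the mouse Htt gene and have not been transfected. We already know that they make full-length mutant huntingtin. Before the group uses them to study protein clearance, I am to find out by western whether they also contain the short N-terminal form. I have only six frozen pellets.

With so little material, I cannot afford an uninformative negative. These cells express at endogenous levels, where 1C2 may fail to see exon 1-sized huntingtin even with 140 glutamines. PVDF offers a second way to lose it. My starting combination will therefore be mEM48 at 1:50 and nitrocellulose.

The supporting evidence comes from brain and is inconsistent between groups. I should check that combination against the alternatives with young knock-in cortex before thawing any neurons.

Then I can sonicate one pellet in RIPA plus protease inhibitors and load the unspun lysate on 4-20% Tris-glycine. I will keep the stacking region during transfer, since mEM48 also recognizes aggregates trapped there. Alongside it go wild-type neurons and a little exon 1 transgenic brain with a similar repeat.

Although the gene encodes the whole protein, my target should migrate around 50 kDa. Tris-acetate could roughly double that apparent size, so the transgenic lane is my guide. A matching band absent from wild type would support an exon 1-sized species without telling me how it arose.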